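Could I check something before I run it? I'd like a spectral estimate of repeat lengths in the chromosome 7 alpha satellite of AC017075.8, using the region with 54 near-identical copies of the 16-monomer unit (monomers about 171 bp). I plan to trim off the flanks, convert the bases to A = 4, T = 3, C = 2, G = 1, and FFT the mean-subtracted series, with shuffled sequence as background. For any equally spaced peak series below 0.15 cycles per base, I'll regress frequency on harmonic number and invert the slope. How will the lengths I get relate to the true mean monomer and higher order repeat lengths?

A unit of 16 monomers spans about 2,736 bp, so 54 copies cover roughly 148 kb. Near-identical repetition puts spectral lines at multiples of about 0.000365 cycles per base. These lie 54 frequency bins apart and are easily resolved, with about 410 below 0.15. Because the monomers resemble each other, every sixteenth line tends to be enhanced, giving a coarser series spaced by about 0.00585.

One concern is unequal repeat length. Differences among monomers within the unit recur in every copy, so they redistribute power among lines without moving them. Indels between copies can broaden or split lines, but occasional changes of a few bases in near-identical units are tiny beside 2,736 bp.

Another concern is harmonic numbering. The numerical coding affects peak heights, and some lines may be too weak to detect, so numbering only the visible peaks consecutively would bias the slope. Assigning integers from the spacing, with gaps allowed, avoids this. At high orders, the tallest line may also be a neighbour of the expected monomer harmonic, but a one-line error near the twentieth is only about 0.3%.

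The inverted slopes should therefore closely match the true mean lengths: about 171 bp for the coarse series and about 2,730–2,740 bp for the fine series, with rough errors of under a base and a few bases respectively. Their ratio should be essentially 16, since the mean monomer length is the higher order length divided by 16.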